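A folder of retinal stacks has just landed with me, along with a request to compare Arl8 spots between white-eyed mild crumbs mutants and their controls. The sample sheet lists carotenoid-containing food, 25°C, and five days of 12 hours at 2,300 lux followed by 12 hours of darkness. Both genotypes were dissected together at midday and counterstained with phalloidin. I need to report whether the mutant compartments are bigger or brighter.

These spots mark compartments that probably become loaded as light drives rhodopsin turnover. At a few hundred lux, the mutant defect might never emerge, and I would distrust a negative result. These flies had 2,300 lux with dark nights, so that concern does not apply and I can analyze the folder as usual.

After routine checks of control rows and rhabdomere integrity, I will average spot size and intensity per stack, normalize to the same experiment's controls, and compare genotypes with retinas as replicates. I will report the estimate whichever way it falls.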